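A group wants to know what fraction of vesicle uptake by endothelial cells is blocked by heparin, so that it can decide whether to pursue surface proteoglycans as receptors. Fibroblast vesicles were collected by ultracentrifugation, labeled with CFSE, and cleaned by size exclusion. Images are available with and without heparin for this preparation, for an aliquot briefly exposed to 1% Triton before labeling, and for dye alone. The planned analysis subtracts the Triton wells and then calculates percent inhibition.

Do not subtract the Triton wells as background, and establish what they contain before attributing inhibition to vesicles. The reason follows from what generates the fluorescence.

CFSE marks protein, and size exclusion collects large objects. Assuming additive signals, untreated wells give U = B + V + A, where B is background, V comes from vesicles, and A comes from aggregates. Treated wells give T = B + sV + A′, where s is the surviving share of vesicle signal and A′ represents aggregates remaining or newly formed. Therefore:

U − T = (1 − s)V + A − A′.

This generally recovers V only if lysis is complete and aggregate signal is unchanged. Brief treatment can leave T close to U, so percent inhibition would have a denominator consisting mostly of noise.

First, constrain s and A′ by comparing both eluates through particle counting, fluorescence, and electron microscopy. Persistent bilayers call for piloting longer treatment in larger volumes. Detergent per lipid is roughly 10^11 times the microliters of 1% Triton divided by particle number, and two or three may be insufficient. Fluorescent particles without bilayers favor further purification on a density gradient.

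Next, run buffer, dye-only, and processed unconditioned-medium wells, remembering that none reveals cell-derived aggregates. Apply equal eluate volumes from equal inputs, and check by dilution that substantial losses register. Measure area above a blank-derived threshold, omitting large autofluorescent debris. With D as dye-only signal, calculate the residual 100(T − D)/(U − D).

Finally, calculate inhibition as 100[1 − (U − D) with heparin / (U − D) without heparin]. Give both quantities confidence intervals across independent preparations. A low residual supports inhibition of a detergent-sensitive source. Otherwise, the figure describes cell-associated CFSE-labeled material, although vesicles may still contribute.

Direct evidence for persistent signal is limited to one tumor source, and the remedies are unvalidated, so the fibroblast eluates need their own examination.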